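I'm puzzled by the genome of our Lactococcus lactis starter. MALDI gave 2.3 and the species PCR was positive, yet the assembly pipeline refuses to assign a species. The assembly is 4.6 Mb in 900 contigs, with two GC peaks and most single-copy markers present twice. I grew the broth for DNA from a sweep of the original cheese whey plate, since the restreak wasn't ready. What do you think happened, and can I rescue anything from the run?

You almost certainly sequenced two organisms. L. lactis is about 2.5 Mb at 35% GC, and the extra length, second peak and doubled markers all suggest the sweep picked up a neighbour. MALDI can report just the dominant organism, and the PCR only shows that L. lactis is present.

The distinct GC peaks give you a good chance of a rescue:

- Plot contig GC against coverage and classify the contigs with Kraken2 to identify the companion.
- Reassemble with metaSPAdes, assuming short reads, and bin with MetaBAT2.
- Check the Lactococcus bin with CheckM2, aiming for over 90% completeness and under 5% contamination, ideally at 30-fold coverage or more.
- Compare it with the L. lactis and L. cremoris type strains, expecting at least 95% average nucleotide identity for a species match.

That should give you a usable draft, but don't trust gene absences. Binning often loses plasmids, which carry starter traits such as lactose use and the proteinase, so search the unbinned contigs too.

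If coverage is poor or you need a reference genome, resequence from a single colony purified twice on M17 with lactose at 30 degrees. Check that colony by MALDI, and make your freezer stock from the same broth as the DNA.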